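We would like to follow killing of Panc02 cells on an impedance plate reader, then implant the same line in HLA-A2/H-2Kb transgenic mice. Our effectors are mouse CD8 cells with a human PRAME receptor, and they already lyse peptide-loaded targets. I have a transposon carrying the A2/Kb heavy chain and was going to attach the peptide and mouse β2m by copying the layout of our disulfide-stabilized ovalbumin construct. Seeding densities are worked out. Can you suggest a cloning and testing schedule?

Copying a working mouse construct is the usual route, but here it could give you targets that your T cells ignore completely. An A2/Kb single-chain trimer containing mouse β2m can fail with the disulfide trap, and switching to Y84A can fail just as badly. Your impedance traces would then suggest an ineffective receptor.

Start instead with human β2m, leave tyrosine 84 alone, and introduce H74L, counting from the mature heavy chain. Nobody knows which of these choices matters, and the evidence covers very little beyond a single epitope, so PRAME needs its own validation.

1. Clone the human β2m leader directly ahead of your peptide. Follow it with 15 glycine-serine linker residues without cysteine, mature human β2m, 20 more glycine-serine residues, and the modified A2/Kb chain with its membrane anchor. Make an irrelevant-peptide version too.
2. While cloning, confirm that your effectors kill pulsed Panc02 expressing untethered A2/Kb. Pretreat the targets with IFN-γ if HLA staining is dim.
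3. After transposition, stain both new lines for surface human β2m.
4. Record impedance on both, with and without effectors, and measure cytokine from duplicate wells. Assay some supernatant neat, as there may be little above background.
5. Should the pulsed cells die while the PRAME trimer line survives, change the β2m species and groove residues independently. Pick the variant giving the best specific response.
6. Add effectors with a receptor that barely binds. High antigen density can make such receptors look respectable, and this differs among tumor lines.
7. Before any treatment experiment, implant engineered and parental cells in the transgenic strain and compare growth. Human β2m does not necessarily lead to rejection.

Even convincing tumor control will leave open whether the epitope is produced from intact PRAME. Address that with HLA-A2-positive human cells that express the protein naturally.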